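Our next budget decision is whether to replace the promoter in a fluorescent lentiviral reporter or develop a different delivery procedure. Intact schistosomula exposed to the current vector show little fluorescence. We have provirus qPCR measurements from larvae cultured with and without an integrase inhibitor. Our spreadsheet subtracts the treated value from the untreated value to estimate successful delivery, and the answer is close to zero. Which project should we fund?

Reassess delivery with heat-inactivated vector and vector–genome junctions before funding either project.

Write the untreated signal as U = P + B, where P comes from provirus and B is background. If the drug blocks a fraction f of integration and background stays constant, the treated signal is T = (1 − f)P + B. Your spreadsheet therefore calculates U − T = fP.

This approximates P only when f approaches one. In intact schistosomula, f can be near zero, even for drugs needing no activation. The difference then vanishes however much provirus exists. Support for this expectation is limited, so check independently.

Disable a matched dose of DNase-treated vector outside the worm, at 65°C for two hours. For both groups, calculate R = vector copies after retrotransposon-anchored preamplification / copies in equally diluted, unamplified DNA, using two anchor sets. Active vector should give clearly greater R. Because heating also prevents delivery of unintegrated DNA, require sequenced junctions joining the vector's terminal CA directly to host DNA.

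If both checks pass, investigate expression, including the promoter, remembering that total signal can overstate intact provirus. Otherwise, address delivery and carryover first.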